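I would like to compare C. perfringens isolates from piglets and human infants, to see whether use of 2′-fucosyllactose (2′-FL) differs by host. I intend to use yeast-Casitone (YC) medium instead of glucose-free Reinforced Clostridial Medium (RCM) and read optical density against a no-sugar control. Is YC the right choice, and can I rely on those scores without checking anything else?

Yes, YC is the right choice. C. perfringens strains that appear negative in RCM consume 2′-FL in YC. You still need to measure the sugar, because turbidity cannot show where it went.

Prepare YC as YCFA medium minus its fatty acids and usual sugars. Grow each isolate for 48 h with and without 1% 2′-FL, alongside uninoculated medium and a known user. Run the supernatants on thin-layer chromatography beside 2′-FL, lactose and fucose.

Score use when 2′-FL falls and growth or organic acids exceed the no-sugar control. Otherwise, provided the known user consumed it, write "use not detected" with the conditions. Note any cleavage that leaves both lactose and fucose behind.

A YC negative may not be final. If that isolate has a GH95 fucosidase gene, check for both a secretion signal peptide and a fucosyllactose transporter with its binding protein. An intact gene with either feature justifies another medium, without guaranteeing use. Accept the pure-culture negative if both are missing.

Base your host comparison on the YC scores backed by chromatography.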